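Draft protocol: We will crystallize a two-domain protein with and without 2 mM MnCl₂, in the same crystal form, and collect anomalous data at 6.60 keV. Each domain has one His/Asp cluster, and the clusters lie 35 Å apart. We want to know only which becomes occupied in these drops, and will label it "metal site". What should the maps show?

Comments: Packing differences could confuse the comparison, but both crystals share one form.

Observing a site only at the added element's edge can conceal a second occupant. Stray zinc can even dominate a manganese-dependent site, probably through tighter binding, and it may be present here. That would spoil a claim about composition. Your claim concerns position, however, and any mixture in a cluster marks that same cluster. Expect new density and an anomalous peak wherever appreciable metal binds, and proceed as drafted.

1. Collect both datasets at 6.60 keV.
2. Calculate ordinary and anomalous difference maps to a common resolution.
3. Report whichever cluster gains density as a metal site, or both if both do.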